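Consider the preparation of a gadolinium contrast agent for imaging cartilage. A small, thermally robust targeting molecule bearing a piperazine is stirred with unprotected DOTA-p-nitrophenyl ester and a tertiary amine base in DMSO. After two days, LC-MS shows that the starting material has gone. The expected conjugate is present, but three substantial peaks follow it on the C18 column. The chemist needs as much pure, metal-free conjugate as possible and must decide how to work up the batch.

Such chromatograms can arise because some conjugate carries one to three extra p-nitrophenyl groups on its chelator, presumably as esters. These adducts are heat-labile, so collecting only the expected peak discards recoverable product.

First search the spectra for neutral masses M = amine + 386.18 + 121.02n, where n runs from 0 to 3. If only n = 0 appears, purify directly. Otherwise, **stir the reaction mixture at 70 °C for 3 hours before purification**. Do this before evaporating or acidifying, because removing base should slow cleavage. Ligands of uncertain stability need an aliquot test, and antibodies cannot be treated this way.

In a cooled sample, the late peaks should have vanished and the product peak grown. If adducts remain, continue heating with hourly checks, stopping at any degradation. Then cool, remove the solvent, purify on C18 in water/acetonitrile with 0.1% TFA, and freeze-dry.

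These conditions are not optimized, and the gain is not established. Estimate it from your own peak areas, allowing for the extra UV absorbance of nitrophenyl groups.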